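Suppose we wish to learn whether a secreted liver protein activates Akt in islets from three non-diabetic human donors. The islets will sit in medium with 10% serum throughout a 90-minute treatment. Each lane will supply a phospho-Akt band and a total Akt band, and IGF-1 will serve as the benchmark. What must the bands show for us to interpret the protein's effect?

The telling detail is IGF-1 acting alone on human islets in serum. Dividing phospho-Akt by total Akt cancels loading, and dividing again by the donor's vehicle ratio gives a fold change, F. A benchmark requires F reproducibly above 1. Here IGF-1 can give F near 1, for unknown reasons, whereas IGF-1 plus MSDC-0160 raises F at Thr308 and Ser473. Since laboratories differ, measure F yourself for vehicle, each agent and both. Keep IGF-1 if it qualifies. If nothing does, check ligand and blot in responsive cells. If only the combination qualifies, make it the benchmark.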